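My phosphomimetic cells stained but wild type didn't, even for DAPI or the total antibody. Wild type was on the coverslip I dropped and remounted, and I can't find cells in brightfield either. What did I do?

Most likely you remounted the coverslip upside down, or the cells were scraped off when it fell. With no DAPI and nothing in brightfield, this is a missing or out-of-focus cell layer, and it says nothing about your antibodies or the wild-type biology.

Check with a 10x or 20x dry objective. Focus on the coverslip edge, then move inward and focus slowly through both surfaces in the DAPI channel. If it's flipped, any surviving cells will be on the outer face, about 170 microns from the usual plane. Don't wipe it or add oil yet.

If you find cells on top, soak the coverslip off in PBS and remount it with the cells facing the medium. They may have dried, so use them only for a qualitative look. If both faces are bare, the cells were rubbed off or lost earlier, and you'll need to repeat it. Stain wild type and phosphomimetic together so they're comparable.

Next time, seed a spare of each and check for cells before fixing and mounting. If you drop one, put it in PBS and scratch near the edge with a needle under the tissue culture microscope. A track through the cells tells you they're facing up.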